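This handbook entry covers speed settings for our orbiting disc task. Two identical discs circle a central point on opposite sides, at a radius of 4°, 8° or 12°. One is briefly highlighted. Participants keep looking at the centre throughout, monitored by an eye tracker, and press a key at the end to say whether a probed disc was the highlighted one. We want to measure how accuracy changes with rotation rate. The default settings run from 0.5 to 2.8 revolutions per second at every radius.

Use the default range. Orbiting targets need a much lower ceiling when saccade landing points are used to measure their position. Those saccades fall inside the orbit at quite modest speeds, and keeping amplitude near 85% of the radius means staying around 20°/s. Here gaze stays central and the answer is a keypress. No saccade to the target contributes to the measurement, so the attentional limit of about 2 rev/s is the right guide.

1. Choose several rates spanning 0.5 to 2.8 rev/s. The range should extend to either side of the expected limit so that it captures both good performance and failure.

2. Use the same rates at all three radii. The attentional limit is roughly constant in revolutions per second, so the larger circles do not need slowing.

3. Calibrate the tracker and give slow practice trials. This confirms that participants understand the task and can follow a disc while looking elsewhere.

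4. Intermix rates and radii, randomise starting positions, and probe each disc equally often. These precautions spread fatigue across conditions and put chance performance at 50%.

5. Replace trials in which gaze leaves the centre, and log how many there were. Following a disc with the eyes changes its retinal motion and therefore changes the task.

6. Pilot the full range. Individuals differ, so add slower or faster rates if accuracy does not run from nearly perfect to nearly chance.

7. Fit proportion correct against rate for each participant and radius, keeping wrong answers in the data. Read off the threshold at a criterion chosen beforehand, such as 75% correct, so that conditions are comparable.

Do not apply a saccade-based ceiling to this protocol. It would restrict the outer circle to about 0.26 rev/s and remove the very speeds at which tracking becomes difficult.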